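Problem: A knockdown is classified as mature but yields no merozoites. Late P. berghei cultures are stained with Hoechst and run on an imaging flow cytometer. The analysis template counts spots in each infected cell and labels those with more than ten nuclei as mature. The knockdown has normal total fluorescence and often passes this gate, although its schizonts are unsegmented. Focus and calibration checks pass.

Possible cause: The software counts DNA foci, and segregated chromosome sets can share an undivided nucleus. Cells that miss their final division may show up to about two spots per nucleus and pass the gate.

Action: Rename the output "Hoechst foci". Count nuclei on Giemsa smears from the same harvest, apply identical bins, and compare each readout with controls. Many foci with few Giemsa nuclei suggest that the final division failed.

Limit: This pattern is not well validated, and Giemsa can merge crowded nuclei. Report both counts and verify by imaging the envelope.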